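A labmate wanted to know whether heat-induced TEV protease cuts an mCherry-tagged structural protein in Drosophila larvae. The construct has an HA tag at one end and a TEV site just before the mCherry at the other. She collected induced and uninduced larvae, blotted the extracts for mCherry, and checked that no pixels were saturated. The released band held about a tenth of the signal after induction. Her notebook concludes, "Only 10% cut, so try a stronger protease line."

This blot cannot yet justify new crosses. Checking saturation tests the camera, but it does not show that both species are detected equally. Released mCherry can register so weakly against its parent that a half-cleaved sample looks about one-tenth cleaved.

She should first probe the same extracts for HA and calculate product/(product + precursor) for that side of the cut. A much higher value would expose a bias. With equal loading, she can also calculate 1 − precursor(induced)/precursor(uninduced), remembering that degradation or altered expression after heat shock would affect it.

To calibrate, she should digest uninduced extract completely with purified TEV and run it beside an equal undigested portion. Dividing the digested lane's product signal by the undigested lane's precursor signal gives k. Cleavage is then product/(product + k × precursor). In-gel mCherry fluorescence of unboiled samples, checked against those same controls, would provide confirmation without transfer.

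Support for this effect comes from limited work, and her own k may prove close to 1. Meanwhile, the entry should read, "Product is 10% of signal; cleavage could be much greater."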